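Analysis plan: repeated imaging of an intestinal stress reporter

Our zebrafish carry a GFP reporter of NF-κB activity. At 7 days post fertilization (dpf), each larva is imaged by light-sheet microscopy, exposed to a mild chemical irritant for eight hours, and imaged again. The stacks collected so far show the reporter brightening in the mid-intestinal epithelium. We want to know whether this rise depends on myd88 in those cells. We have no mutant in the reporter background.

Specialized enterocytes in the larval mid-intestine take in luminal fluid by pinocytosis, along with any morpholino dissolved in it. Although the oligo might be expected to stay in endosomes, enough reaches its RNA target for useful partial knockdown. We will therefore deliver ordinary morpholino through the water. An egg injection would have largely worn off by imaging day, and these cells require neither gavage nor a carrier.

**Treatment**

1. At 6 dpf, place larvae in fish water containing 20 µM myd88 splice blocker (20 nmol per ml). Give siblings a matched control oligo. Both will be untagged, because fluorescein would overlap with GFP.
2. After 24 hours, take baseline images and add the irritant. Maintain 20 µM oligo throughout the challenge. If the protein proves stable, allow about 48 hours of exposure.
3. Repeat with an independent oligo and a concentration series that includes 20 µM.

**Validation**

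4. In separate, reporter-free larvae, confirm that fluorescein-tagged oligo marks the segment that stains after two hours in 10 mg/ml horseradish peroxidase. Flow cytometry should place the tag in cytokeratin-positive cells, with macrophages and neutrophils unlabelled.
5. Pool 50–100 of these intestines per group, sort the fluorescein-positive cells, and compare correctly spliced transcript with tagged-control cells by quantitative RT-PCR. Whole larvae would dilute the effect.

**Analysis**

6. Outline only the uptake segment, blind to treatment. Calculate corrected fluorescence as integrated density − (area × mean background).
7. Subtract each larva's baseline from its final value, and compare these changes between oligo groups.

A smaller rise with both oligos will support a role for myd88 in these enterocytes. An unchanged rise could reflect residual protein and would call for a mutant. Immersion has been tested on few genes, so our conclusions will depend on step 5.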